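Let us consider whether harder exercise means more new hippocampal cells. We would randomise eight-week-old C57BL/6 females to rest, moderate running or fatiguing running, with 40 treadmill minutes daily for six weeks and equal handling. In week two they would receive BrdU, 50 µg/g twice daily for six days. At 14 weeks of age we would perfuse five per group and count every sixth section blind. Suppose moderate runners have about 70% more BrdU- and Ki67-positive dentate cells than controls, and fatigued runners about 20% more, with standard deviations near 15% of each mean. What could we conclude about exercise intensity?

I'll begin with what the BrdU does besides marking DNA synthesis. It can harm dividing cells, and hard running could alter its delivery or clearance. But 50 µg/g is a conventional dose, every group gets the same injections, and Ki67 shows the same pattern weeks later without depending on label uptake. A labelling artefact would have to be large and reproduce itself in an independent marker, which seems unlikely.

Then there is the treadmill, which also delivers noise, prodding and stress. Equal handling covers much of that, though running to fatigue probably raises corticosterone further. That could account for a good part of the smaller gain, but I would count it as one way fatiguing exercise acts. It limits what I can say about mechanism while leaving the comparison of regimens standing.

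I also wonder about estrous stage, since estrogen can influence proliferation. To create this pattern, stage would need a large effect and a lopsided distribution across randomised groups. Six days of BrdU span a whole typical cycle, and the Ki67 snapshot agrees with that average, so I doubt stage adds much beyond the observed scatter.

Setting controls at 100, I get roughly 100 ± 15, 170 ± 26 and 120 ± 18. With five mice each, the 50-point gap between running groups has a standard error near 14, which is convincing. The 20-point gap between fatigued runners and controls has a standard error near 10, which is inconclusive.

I would conclude that harder exercise does not mean more new cells in these mice. Moderate running clearly increases both surviving week-two cells and ongoing proliferation, while fatiguing running gives a smaller gain, possibly none. That fits an inverted-U response, although three groups cannot locate the optimum, and I would need neuronal co-labelling before calling the cells new neurons.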